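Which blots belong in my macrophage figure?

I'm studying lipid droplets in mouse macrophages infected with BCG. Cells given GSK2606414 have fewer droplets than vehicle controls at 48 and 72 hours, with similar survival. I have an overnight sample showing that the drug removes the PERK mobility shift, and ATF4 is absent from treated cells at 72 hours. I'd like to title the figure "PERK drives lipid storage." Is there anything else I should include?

Include phosphorylated and total IRE1α beside PERK and a loading control at both 48 and 72 hours. Your overnight sample cannot establish selectivity days later. During Zika infection of A549 cells, this inhibitor can partly lower IRE1α phosphorylation from day two, despite leaving it alone on day one. Support for that is limited, and macrophages may behave differently, so measure it.

Run uninfected, infected and tunicamycin-treated cells, each with and without inhibitor. Take R as phospho-IRE1α over total IRE1α, and calculate percent inhibition as 100 × (1 − R with inhibitor / R with vehicle). Test paired log ratios from at least three independent experiments, and watch for shrinking totals, which push R upward.

Your ATF4 result counts only if infected vehicle controls still express it then. Both ATF4 and XBP1 splicing can disappear while their sensors remain phosphorylated.

If PERK stays blocked and IRE1α is steady, your title gains support. If IRE1α moves, try a dose series reading both. Should no dose separate them, say so and see whether PERK depletion also reduces droplets.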